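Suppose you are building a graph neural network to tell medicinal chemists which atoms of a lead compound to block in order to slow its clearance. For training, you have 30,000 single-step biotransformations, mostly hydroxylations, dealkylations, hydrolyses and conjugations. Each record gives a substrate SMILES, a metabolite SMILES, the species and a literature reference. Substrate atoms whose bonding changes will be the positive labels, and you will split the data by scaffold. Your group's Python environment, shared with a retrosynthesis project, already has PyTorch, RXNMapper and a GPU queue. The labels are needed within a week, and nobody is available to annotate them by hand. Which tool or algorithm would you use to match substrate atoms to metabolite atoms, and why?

Your records pair one substrate with one metabolite, and in most of them nearly the whole skeleton survives. They are also unbalanced. The oxygen of a hydroxylation or the sugar of a glucuronide appears from nowhere, and a removed alkyl group simply vanishes.

The labels will record wherever the mapping says bonds changed, which need not be where an enzyme acted. A wrongly matched atom produces the same positive label as a true metabolic site, and a scaffold split will not expose this, because the test labels share the error.

RXNMapper is installed and fast, but it learned from synthetic reactions, where the product's atoms usually come from the listed reactants. Here it may assign a newly added oxygen or part of a conjugate to an existing substrate atom, creating false changes. Its convenience counts for little when RDKit is easy to obtain and 30,000 small comparisons should take only hours on ordinary processors.

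Maximum common substructure matching fits these edits directly, since it keeps the shared skeleton and leaves additions and losses unmatched. It struggles with rearrangements, but those should be a small minority. Salts, charges and tautomers can masquerade as bond changes, which routine standardisation largely removes. Symmetry matters more, because equivalent atoms are equally valid sites, and choosing just one would teach the network false negatives.

I would use RDKit's maximum common substructure search on standardised structures, requiring matching elements but allowing bond orders to differ. Label substrate atoms at both ends of broken or altered bonds and those gaining a new neighbour, extending the labels to symmetry-equivalent atoms. As one precaution, automatically set aside records that time out, imply several separate reaction sites or give conflicting, equally good matches. As the other, count those exclusions by reaction type so you notice if a class is disappearing. I am fairly confident this will give cleaner labels within the week, though that is an expectation from the chemistry and has not been measured on your data.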